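How can an enzyme switch on without the blot showing it? I've been reading about neurons in which removing an inhibitor activates Src kinases near the surface membrane. Whole-cell extracts barely register this, probably because unaffected kinase elsewhere swamps the signal. Any pooled measurement could mute a local change that way.

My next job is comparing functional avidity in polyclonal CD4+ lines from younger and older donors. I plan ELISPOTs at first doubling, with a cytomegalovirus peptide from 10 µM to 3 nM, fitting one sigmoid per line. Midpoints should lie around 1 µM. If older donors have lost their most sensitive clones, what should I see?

A line is my whole-cell extract. Its sensitive clones correspond to the membrane kinase, and all the other responders to the unaffected pool. If those clones are a minority, I should see nearly equal midpoints, and could wrongly decide that age makes no difference.

The neuron remedy is to isolate the membrane-associated pool, but I can separate my cells by dose. Sensitive clones leave a low-dose tail, which my series would cut short and my sigmoid would smooth away. I'll extend to 10 pM and compare, by Mann–Whitney test, the lowest concentrations giving at least twice the no-peptide count. Before crediting avidity, I'll confirm similar backgrounds and check that the tail remains when each curve is divided by its top response.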